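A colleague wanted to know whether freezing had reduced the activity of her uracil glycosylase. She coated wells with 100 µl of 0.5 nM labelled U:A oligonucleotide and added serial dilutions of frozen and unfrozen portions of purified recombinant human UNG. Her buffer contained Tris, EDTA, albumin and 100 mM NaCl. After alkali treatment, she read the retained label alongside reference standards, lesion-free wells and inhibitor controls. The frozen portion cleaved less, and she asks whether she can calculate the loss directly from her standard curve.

She can use the standard curve as planned. Weak cleavage on these plates can mislead when the sample is crude nuclear extract. Other proteins in an extract probably cover the small amount of immobilized DNA, so apparent activity is low and falls above roughly 0.5 µg per well unless competitor DNA is included. Both of her samples are purified UNG, however, so that mixture of proteins is absent. She has no reason to repeat the plate with competitor or to test for covered substrate.

The analysis follows the ordinary steps.

1. She should inspect the controls. Lesion-free wells should retain their label, and uracil glycosylase inhibitor should prevent nearly all cleavage. Together these show that signal loss reflects uracil excision by UNG.

2. She should fit the reference standards to y = A·exp(−Bx) + C. Here y is retained signal, x is enzyme activity, A is the removable signal, B describes how steeply it declines, and C is the signal left after complete digestion.

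3. She should convert each sample reading with x = −ln[(y − C)/A]/B. Readings close to C should be left out, because a small error in signal there becomes a large error in activity.

4. She should plot calculated activity against the amount of enzyme for each portion and keep the dilutions over which the two are proportional.

5. Within that range, she should calculate activity per unit of protein and divide the frozen value by the unfrozen value. This gives the fraction of activity that survived, which she should report with the variation among her usable wells.

If the controls behave and the difference exceeds that variation, her straightforward reading is right, and the frozen portion has lost activity.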